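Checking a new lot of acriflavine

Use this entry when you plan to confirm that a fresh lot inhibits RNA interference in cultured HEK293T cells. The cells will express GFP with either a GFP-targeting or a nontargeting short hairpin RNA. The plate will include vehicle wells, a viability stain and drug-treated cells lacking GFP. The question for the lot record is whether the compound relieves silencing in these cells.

1. Subtract the matching GFP-free background from live-cell readings, because acriflavine fluoresces.
2. Divide targeting by nontargeting signal for each treatment, to correct for general expression changes.
3. Omit animal work, because this claim involves no immune system. In Lewis lung tumors, acriflavine departs from Ago2 deletion by lowering infiltration and acting without adaptive immunity. Labs' findings differ, so check those properties when making immune claims.
4. If the ratio reproducibly exceeds the vehicle ratio, silencing is relieved. Record the lot as active.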